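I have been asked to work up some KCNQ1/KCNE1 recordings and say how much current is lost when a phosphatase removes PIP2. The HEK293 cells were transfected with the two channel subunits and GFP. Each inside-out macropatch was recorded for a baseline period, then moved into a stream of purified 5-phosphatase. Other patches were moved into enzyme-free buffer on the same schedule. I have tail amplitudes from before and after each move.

Can each patch serve as its own reference? That depends on whether the enzyme could have acted before the baseline was taken.

It could if the cells had spent days expressing Pseudojanin and its membrane anchor. That enzyme works even without rapamycin and can leave very little KCNQ1/KCNE1 current to inhibit. Reports vary among laboratories, so anyone using it should check uninduced current density against phosphatase-dead controls before believing a ratio.

These cells, however, received only the channel and GFP. The added phosphatase first touched the membrane after the baseline had been recorded. It cannot have lowered the starting current, and there is no reason to request extra transfection groups.

I will use the ordinary analysis. For each patch, I will divide the tail amplitude after the move by the amplitude before it, at the same voltage and elapsed time. The buffer patches account for the rundown that follows excision. I will compare the two sets of ratios and report the enzyme's effect as 1 − (mean enzyme ratio / mean buffer ratio), with a confidence interval.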